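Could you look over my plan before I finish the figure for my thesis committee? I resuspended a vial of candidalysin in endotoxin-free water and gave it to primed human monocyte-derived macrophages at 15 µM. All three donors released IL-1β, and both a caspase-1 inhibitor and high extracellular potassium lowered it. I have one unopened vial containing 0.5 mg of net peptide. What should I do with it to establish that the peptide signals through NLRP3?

Use that vial to test whether your solvent produced the result. Candidalysin in water is often mostly microparticles. These make it look roughly tenfold less cytotoxic, and once engulfed they can trigger NLRP3, giving exactly your inhibitor pattern.

Add 151 µL of neat DMSO straight to the powder to make 1 mM. Prepare 100× doses in DMSO, dilute each 1:50 in serum-free medium, and add 50 µL to wells holding 50 µL. Confirm that your cells tolerate the resulting 1% DMSO, and match the controls.

Pilot 0.1–10 µM for three hours, reading IL-1β and LDH. Pick a dose where IL-1β is still climbing, probably 1 µM or less.

Next, view the old and new working dilutions at 200× beside vehicle and a soluble peptide. Run both after an hour of 2 µM MCC950, with nigericin as the positive control, and blot for 17-kDa IL-1β. If only the particle-containing material needs NLRP3, suspect an artefact.

Other groups report mixed findings, and your primary cells may differ, so let this comparison decide your figure.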